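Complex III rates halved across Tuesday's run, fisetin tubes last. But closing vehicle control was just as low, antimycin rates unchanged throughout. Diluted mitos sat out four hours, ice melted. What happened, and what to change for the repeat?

Most likely the diluted mitochondria lost activity as they sat and warmed. Your closing vehicle control fell just as far without any fisetin, so the drop can't be credited to the compound. The unchanged antimycin rates show that the background stayed steady and the loss was in the enzyme-dependent rate. Tuesday doesn't tell you reliably whether fisetin has an effect, so repeat those tubes rather than correcting them for drift.

The runner-up is the quinol substrate oxidizing over the afternoon, though that would usually lower the antimycin background too. To tell them apart, leave a spare dilution out during the repeat and compare it with a fresh one at the end, using the same reagents. If only the fresh one is active at the opening rate, it was the mitochondria. If both are low, make fresh quinol, then try fresh cytochrome c.

For the repeat, thaw a new aliquot and keep it concentrated, ideally at 5 mg/mL or more, in a well-drained, topped-up ice bucket. Dilute only enough for about 30 minutes of work, in cold buffer with 1 mg/mL BSA if your assay already includes it, since BSA binds fisetin and changes its free concentration. Keep the quinol acidified, cold and dark.

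Randomize the treatment order, run a vehicle control every four or five tubes, and compare each treatment with its neighboring controls. If a control falls more than 10 to 15% below the opening rate, make a new dilution. If the concentrated stock also fades, switch to single-use frozen aliquots and shorter sessions.

Fisetin can reduce cytochrome c directly, so keep an antimycin tube at each concentration and add a mitochondria-free blank at the top dose. Make its dilutions fresh, because it degrades in neutral or alkaline buffer.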